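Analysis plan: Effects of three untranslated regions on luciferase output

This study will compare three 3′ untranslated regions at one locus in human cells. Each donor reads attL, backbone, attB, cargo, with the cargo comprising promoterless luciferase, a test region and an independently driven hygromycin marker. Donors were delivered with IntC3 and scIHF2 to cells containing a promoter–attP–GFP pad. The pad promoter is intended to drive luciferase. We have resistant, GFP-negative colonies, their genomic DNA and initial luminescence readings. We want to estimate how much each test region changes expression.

Each luminescence reading arises from whatever arrangement the integrase left at the pad. The design assumes entry through attB, which puts luciferase next to the promoter. However, IntC3 preferentially uses attL when a donor has both sites, and it retains the backbone. A dim clone could then reflect separation from the promoter and be mistaken for repression by the test region. We will establish structure before comparing expression.

**Predicted structure.** We will open each donor at attL and take this as the default:

flank – pad promoter – attP – backbone – unused attB – luciferase and remaining cargo – attL – GFP – flank.

Such clones can pass both hygromycin selection and the GFP screen, so neither qualifies a clone for analysis.

**Route assignment.** We will also map whole-plasmid insertion through attB and insertion of a backbone-free circle, and test every colony for all three. Short promoter–backbone and cargo end–GFP amplicons indicate the default. Promoter–luciferase with backbone–GFP indicates whole-plasmid attB entry. Promoter–luciferase with cargo end–GFP indicates a backbone-free insert. Other patterns will remain unassigned.

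**Confirmation.** Positives will be subcloned, sequenced across both junctions and checked for internal order by PCR. Copy number will be assessed with a Southern fragment extending into the genomic flank. We will allow for roughly two thirds of candidates failing confirmation of targeting.

**Uncertainty.** The attL preference is unexplained and has been examined only in a narrow setting, so we will tabulate our own routes. If all n independent targeted clones agree, the one-sided 95% lower bound on that route's frequency after selection is 0.05^(1/n). Sibling subclones count once.

**Expression comparison.** We will compare luminescence per cell only among single-copy clones of matching structure with luciferase directly behind the promoter, using independent clones as replicates. If attL insertions predominate, we will rebuild the donors without attL and derive new lines. Those will still contain backbone downstream, and any removal will require a separately designed and verified Cre or Flp excision.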